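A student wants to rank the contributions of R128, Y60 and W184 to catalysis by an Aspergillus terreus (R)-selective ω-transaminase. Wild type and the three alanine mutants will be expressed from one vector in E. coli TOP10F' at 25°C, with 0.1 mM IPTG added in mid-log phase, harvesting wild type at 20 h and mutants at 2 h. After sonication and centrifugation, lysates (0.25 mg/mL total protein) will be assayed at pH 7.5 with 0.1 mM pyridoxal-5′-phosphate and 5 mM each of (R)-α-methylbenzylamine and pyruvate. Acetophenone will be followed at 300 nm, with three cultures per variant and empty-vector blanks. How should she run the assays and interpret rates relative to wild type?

I start with what a lysate comparison relies on. It works for variants expressed alike, where equal total protein means roughly equal enzyme. Here the wild type gets 20 hours of induction and the mutants only two. At 25°C with mild induction, the enzyme's share of soluble protein will probably still be climbing at two hours, so the wild-type lysate could contain several times more, perhaps tenfold as a rough estimate. That is as large as the effects she wants to measure. A harmless mutation could appear to remove most of the activity, and neither empty-vector blanks nor triplicate cultures would reveal it.

Could she still rank the mutants against each other, since they share a harvest time? Only if they accumulate equally as folded enzyme. Removing a large residue such as tryptophan or tyrosine can impair folding or assembly, so I would not assume that. Low early expression could also push weak mutants down to the blank, erasing their order.

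I also wonder about reading acetophenone at 300 nm, where it absorbs weakly and lysate, cofactor and pyruvate contribute background. At these concentrations that should be manageable with blanks and a standard curve, so it costs sensitivity without overturning the comparison.

As planned, the mutant rates will probably be artificially low and cannot be read as catalytic contributions. She should harvest all four variants and the empty vector at the same time, such as 20 hours, then measure soluble transaminase in each lysate by calibrated densitometry or immunoblot, or purify the proteins. She should preincubate with pyridoxal phosphate, measure blank-subtracted initial rates at a fixed temperature, and confirm that they scale with enzyme added. She can then rank the residues by loss of activity per amount of enzyme relative to wild type, treating undetectable rates as upper limits. That ranking applies at 5 mM substrates, and separating binding from turnover requires substrate titrations.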